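## Affinity capture alone can leave vesicles hard to image

Vesicles from sonicated HEK293 cells carrying tagged avian TRPM8 give poor cryo-EM signal-to-noise when purified by affinity capture alone. Freezing that eluate directly can cost you a preparation and microscope time. Adding size exclusion chromatography greatly improves contrast and sample distribution, so include it by default.

Why it helps is not established. One possible explanation is that the column removes residual proteins, protease and small fragments that raise the background. Alternatively, the accompanying spin, the column and reconcentration may remove aggregates and large vesicles or change vesicle concentration, giving thinner ice and better spreading. The procedure below helps in either case.

## Collect the void peak before freezing

Start with about one litre of suspension culture, and keep samples cold. One workable route is to clear and filter the sonicate, collect the Q-Sepharose flowthrough, capture vesicles on anti-GFP resin with 0.5 mM fluorinated fos-choline 8, wash, and elute with protease.

1. Concentrate the eluate to 0.5 ml in a 100 kDa regenerated-cellulose centrifugal filter.
2. Spin at 10,000g for 2 minutes at 4 °C.
3. Inject the supernatant onto a Superose 6 Increase 10/300 column equilibrated in your elution buffer.
4. Pool the void peak, typically at 8.5–9 ml.
5. Concentrate the pool to about 30 µl in a 0.5 ml, 100 kDa filter, keep it on ice, and prepare grids immediately.

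## Where the column applies

The full procedure also yields structures of human TRPM8, although the column's contribution there is not established. Neither is its benefit for other proteins, hosts or ways of making vesicles.

Size exclusion does not remove conformational heterogeneity. If micrographs are clear and only a mobile domain is unresolved, use classification or stabilize one state. For detergent-solubilized protein, collect the included peak as usual, because the void typically holds aggregates.

## Deciding whether to skip the column

To skip the column or work in another system, split one spun eluate equally and run half over the column. Concentrate both to the same grid-ready volume, freeze at least two grids of each identically, and compare contrast, distribution and two-dimensional classes at matched defocus. This shows whether the column helps, but not why.

If both are poor, work on expression, vesicle size, concentration and ice thickness. If the column-free sample is consistently good, skip the column but keep the spin and final concentration. Otherwise, keep the column.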